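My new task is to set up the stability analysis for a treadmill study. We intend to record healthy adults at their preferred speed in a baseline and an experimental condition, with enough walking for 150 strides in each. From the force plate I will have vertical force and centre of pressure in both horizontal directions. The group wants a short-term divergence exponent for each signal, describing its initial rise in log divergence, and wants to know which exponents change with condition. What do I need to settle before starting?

Signals recorded together do not finish their rapid rise together. With the processing below, vertical force bends at roughly 0.5–0.75 stride, sideways centre of pressure at 1.5–2 strides, and fore-aft centre of pressure later again. If I fitted one stride throughout, I would include flattened curve for force and only part of the rise for the other two. The curves also fluctuate a good deal, so the window strongly affects the slope.

First I will take 150 unfiltered strides and resample them to 200 points per stride. I will embed each signal in five dimensions, using the first minimum of its own mutual information as the delay. For each point I will find the nearest neighbour, excluding points close in time, follow the pair forward, and average log distance over pairs at each lag.

Next comes the step I must not skip. For a few participants, I will plot all three curves until they level off, since our treadmill might give different timings. Over them I will draw a one-step fit, a one-stride fit and a fit spanning 10–90% of the maximum. A fixed window would be acceptable only if it stayed inside every rise and barely responded to being lengthened or shortened a little.

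The percentage limits need a definition, because changing units moves a log curve up or down. I will try calling the starting value a and the maximum b, then regressing log divergence on time in strides between the first crossings of a + 0.1(b − a) and a + 0.9(b − a). The plots should show whether that behaves sensibly. I will record the definition and the curve length.

I have no grounds to promise steadier estimates this way, but the group does want each signal's rise. I will use the 10–90% slopes, repeat the condition tests with one-stride slopes, and report both.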